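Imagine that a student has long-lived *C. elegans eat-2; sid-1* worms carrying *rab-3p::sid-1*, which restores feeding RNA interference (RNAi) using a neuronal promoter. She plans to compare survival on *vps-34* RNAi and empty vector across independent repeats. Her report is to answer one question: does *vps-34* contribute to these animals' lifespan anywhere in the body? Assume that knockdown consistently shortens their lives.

**When does this strain mislead?**

It misleads when an effect is credited solely to neurons, because *rab-3p::sid-1* makes the intestine of *eat-2; sid-1* worms respond to RNAi too.

**Does that affect her question?**

No. She asks whether the gene matters anywhere in the body. Knockdown in neurons, gut or both would give the same answer, so she needs no tissue check.

**What should she do?**

She should compare the survival curves in the usual way and report that *vps-34* is needed for the full lifespan of this strain.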